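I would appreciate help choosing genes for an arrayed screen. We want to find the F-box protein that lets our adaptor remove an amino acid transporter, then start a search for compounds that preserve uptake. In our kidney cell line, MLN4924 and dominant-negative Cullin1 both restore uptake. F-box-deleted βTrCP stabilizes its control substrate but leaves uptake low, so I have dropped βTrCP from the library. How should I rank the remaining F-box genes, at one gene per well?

Failure to rescue with F-box-deleted βTrCP is compatible with a real need for βTrCP, even with a working control and a full dose range. Your library may therefore omit the answer. Simply reinstating the two genes in separate wells could miss it too, because the paralogs overlap. These false negatives are documented mainly for one adaptor, so settle your own case before ordering.

1. Express the adaptor's activity as uptake without adaptor divided by uptake with it, within each treatment and line. One means inactive. This accounts for treatments that shift baseline uptake.

2. Confirm that MLN4924 and dominant-negative Cullin1 still rescue on that scale, supporting an SCF ligase.

3. Delete βTrCP1 and βTrCP2 in the same cells with CRISPR. Your screening decision rests on this line, so sequence every allele and subclone any mixed amplicons. Complete βTrCP2 loss can hamper growth. Should no clones survive, aim at the WD40 repeats, bearing in mind that some activity may remain.

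4. Reintroduce each paralog stably into a separate population. Activity that collapses toward one and returns with add-back establishes the requirement. This also tells your chemists which protein matters, since adaptors can discriminate. HIV-1 Vpu, for instance, depends chiefly on βTrCP2.

5. If you can obtain a βTrCP-binding mutant of the adaptor, assay it against wild type in all four lines. The difference should close in the knockout and reopen with the relevant paralog. If it stays open, the mutation may disturb another partner. Activity shared by both suggests a ligase-independent component that your compounds could miss.

6. Include a known dependent target and an unresponsive one, and test several transporter levels. Measure uptake alongside total protein, since a transporter spared from degradation may still be inactive.

If βTrCP is required, build the compound assay around the relevant paralog, without assuming it ubiquitinates the transporter directly. Order the library if uptake stays suppressed in the verified knockout while the known target recovers.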